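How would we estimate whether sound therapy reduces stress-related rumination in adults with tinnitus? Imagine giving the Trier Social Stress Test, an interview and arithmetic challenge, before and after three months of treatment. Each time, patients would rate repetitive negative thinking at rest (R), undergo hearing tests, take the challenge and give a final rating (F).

Comparing F − R across visits confounds therapy with repetition. In healthy young ruminators retested at six weeks, reliable rises from a rest preceding control tasks and brain stimulation collapse from about 40% to almost none. Should tinnitus patients share this pattern, useless therapy would look effective.

Now add a rating P immediately before stress:

F − R = (P − R) + (F − P).

A negative first term can cancel a real stress response. Therefore examine both F − R and F − P at each visit in a pilot. To remove repetition itself, randomise therapy and control groups and challenge each once, after treatment.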